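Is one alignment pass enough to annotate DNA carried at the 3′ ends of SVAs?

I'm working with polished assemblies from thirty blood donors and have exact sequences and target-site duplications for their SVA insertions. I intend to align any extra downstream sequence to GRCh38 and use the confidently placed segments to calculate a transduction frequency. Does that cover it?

Genuine SVA transductions can be as small as about 9 bp, often comprising only the source's target-site duplication, so genome-wide placement will undercount them. Pick likely sources by subfamily and shared variants, and check whether the extra bases match directly after a source's tail, starting at its duplication. Unrelated flanks will show how easily that happens by accident.

Also rescue longer segments with ambiguous placements. Hits followed by poly(A), or lying within another SVA's duplication pair, are probably fellow copies. Exclude those hits to locate the origin, and report short calls separately.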